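Dear student,

A marker is called specific when nothing else examined carries it, which leaves open everything unexamined.

Cell biologists use O4 to recognise the lineage that makes myelin in the brain. Yet rat fat stromal cells given the factor Sox10 display it without fully converting, so counting O4 flatters an incomplete reprogramming recipe.

Similarly, PCR across the triadin gene's last exons seems to measure its long transcript. Mouse heart makes another RNA containing those exons, and the assay credits both to the transcript that you wanted.

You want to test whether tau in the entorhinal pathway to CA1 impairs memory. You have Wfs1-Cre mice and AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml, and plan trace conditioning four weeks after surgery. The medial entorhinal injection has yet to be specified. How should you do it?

Wfs1 is your O4, or your shared exon: a lone badge that others may wear. Ventrally, those others may be dentate-projecting stellate cells, though that is unproven. You could then blame CA1 for a dentate memory deficit. Whereas those assays need a better marker or primer, you can keep your driver and choose where to use it.

Inject 700 nl at AP −4.85, ML +3.45 and DV −3.3 mm for CA1-selective spread. At −3.7, the same mice give dentate spread with weaker CA1 labelling. Calibrate both depths first with a Cre-dependent reporter. After conditioning, count tau-positive somata in both subfields, map injections blind to the results, and keep ventral placements out of your dorsal group.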